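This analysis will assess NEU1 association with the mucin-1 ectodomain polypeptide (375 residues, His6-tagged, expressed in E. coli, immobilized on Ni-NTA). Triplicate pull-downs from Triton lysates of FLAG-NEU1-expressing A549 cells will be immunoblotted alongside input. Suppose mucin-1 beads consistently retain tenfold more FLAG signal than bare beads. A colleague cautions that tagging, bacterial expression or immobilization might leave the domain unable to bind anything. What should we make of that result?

Let's draw the two tubes: Ni-NTA carrying mucin-1 polypeptide and Ni-NTA alone, each given the same lysate. Our colleague's worry is reasonable before the experiment, since E. coli supplies no mucin-type glycans, and a tag or bead surface can hide a binding site. But a domain unable to bind anything would give us background signal, and we have ten times that. Partial inactivation could weaken the band, but complete inactivation cannot explain it.

So let's imagine that our conclusion proves wrong despite clean controls, and work backwards. The input shows that FLAG-NEU1 was present, and the bare beads show how much sticks to resin. Neither tells us whether any protein-coated bead would do as well. Overexpressed NEU1 might cling to misfolded bait or to a bacterial contaminant. To explain the result away, that stickiness would have to supply most of the tenfold enrichment, in detergent and through the washes. That is possible, but nothing here points to it. The mucin repeats are hydrophilic and largely extended, with little hydrophobic core to expose, and bare resin has more free nickel available to catch lysate proteins. An unrelated His6 protein at similar loading would be a useful check on selectivity.

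We could also go wrong by claiming too much. Another lysate protein could bridge the pair, and native glycans could alter access to the backbone. Those possibilities matter for claims about direct contact or binding in cells, but our question is about association with the polypeptide.

We should therefore read this as a positive result: FLAG-NEU1 in A549 lysate associates with the recombinant mucin-1 ectodomain, and mucin glycosylation is not required under these conditions. Our colleague's caution would have mattered for a negative result, and it does not undermine this one.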